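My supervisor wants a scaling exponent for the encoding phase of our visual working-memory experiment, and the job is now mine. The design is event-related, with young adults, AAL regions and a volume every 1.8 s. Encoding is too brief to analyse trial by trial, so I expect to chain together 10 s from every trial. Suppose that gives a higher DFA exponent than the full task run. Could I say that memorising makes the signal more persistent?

I couldn't, because in such data joining phase-locked pieces generally raises the exponent by itself. Most of the gap from rest also vanishes once rest is segmented. I need a comparator that has been through the same cutting. I'll divide an equal length of rest into nonoverlapping 10 s pieces, shuffle them, and run quadratic DFA on both series with one shared range of small scales. My report will give encoding against shuffled rest, overall and region by region, as a difference between conditions. The full run stays out of that contrast.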